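The label EdU is meant to reveal which cells have copied their DNA. Yet when zebrafish larvae receive it after a day of drug damage to their sensory hair cells, the replacements can show no extra labelling. Their precursors probably copied their DNA during the exposure, before the label arrived.

Root measurements can also come too late. Rapamycin slows seedling roots, but on solid medium its effect can fade within two days, possibly because it precipitates. Final length then understates sensitivity. In both cases, a real response seems to have ended before anyone looks for it.

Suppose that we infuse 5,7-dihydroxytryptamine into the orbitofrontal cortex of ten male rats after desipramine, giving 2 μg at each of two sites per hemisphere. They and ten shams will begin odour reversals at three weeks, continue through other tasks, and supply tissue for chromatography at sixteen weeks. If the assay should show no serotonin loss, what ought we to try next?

Here a single intervention is judged long after it was supposed to act. Living systems repair and compensate during such intervals, so the final difference can be far smaller than the one that mattered.

The depletion corresponds to the early slowing of the root, and the assay to the belated label. Local infusion largely spares the serotonin cell bodies, and the transmitter returns, probably through axonal regrowth. We could therefore reject a sound lesion, along with its behavioural results.

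Orbitofrontal serotonin can be about 80% depleted at three weeks and back at sham level after three months, whereas medial prefrontal serotonin recovers only partly. Normal terminal values are thus expected, and justify no exclusions. A root can be measured daily, but a brain can be dissected only once, so the next step is a separate cohort with identical infusions and its own shams, collected at three weeks. For 80% power at a two-sided alpha of 0.05, each group needs about 16 × (SD/difference)² + 1 rats. An illustrative SD of 30 percentage points and an 80-point deficit give four per group. Substitute your own variance, and add spares for surgical losses.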